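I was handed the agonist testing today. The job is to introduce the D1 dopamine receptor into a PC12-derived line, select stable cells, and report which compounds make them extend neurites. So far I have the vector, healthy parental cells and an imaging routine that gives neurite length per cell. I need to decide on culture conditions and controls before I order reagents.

What will my vehicle wells actually contain? This host stores and releases dopamine, and I am giving it a dopamine receptor. Neurites accumulate over days, so self-stimulation could bury an agonist's effect. Stable selection won't remove that problem.

I therefore need the receptor blocked during growth, then free during the assay with the cells' dopamine depleted. I'll include 10 µM haloperidol from transduction through plating. The day after plating, I'll wash thoroughly, because carryover would make agonists look weaker. Outgrowth would restart if I stopped there, so I'll switch to 10 µM reserpine, which blocks vesicular uptake, and leave it in throughout. After 48–72 hours with compounds, my response is length per cell with reserpine plus agonist, minus length with reserpine plus vehicle.

The dopamine explanation is inferred from drug effects in a single line, so I'll run a pilot. Untreated D1 cells should have more neurites than parental cells, and reserpine should suppress the excess. Adding 10 µM SKF81297 should bring outgrowth back, telling me I haven't simply poisoned them.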